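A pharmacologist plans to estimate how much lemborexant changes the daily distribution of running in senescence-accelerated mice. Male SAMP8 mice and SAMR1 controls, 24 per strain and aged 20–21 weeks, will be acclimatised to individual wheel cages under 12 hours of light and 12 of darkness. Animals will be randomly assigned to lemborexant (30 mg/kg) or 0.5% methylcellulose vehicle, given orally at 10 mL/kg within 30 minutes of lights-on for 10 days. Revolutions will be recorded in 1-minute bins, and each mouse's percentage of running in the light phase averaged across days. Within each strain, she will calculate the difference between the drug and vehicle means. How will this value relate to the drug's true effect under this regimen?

The wheel records when a mouse is awake and chooses to run, so anything that rouses it in daylight could contribute to your signal. Gavage just after lights-on is the obvious candidate. It may provoke a bout of running, which could be a noticeable share of the normally small light-phase total. However, both groups receive the same handling, volume and vehicle at the same time. If lemborexant did nothing, both would show that bout and the expected difference would be zero. If it suppresses the bout, that is part of its effect under this regimen. Handling would only matter if you extrapolated to undisturbed mice.

The percentage also responds to its denominator. Sedation lasting into the night could reduce dark-phase running and raise the light-phase share, hiding some daytime suppression. To cancel that suppression, though, night running would have to fall by the same proportion as day running, which is unlikely when the dose precedes darkness by nearly twelve hours. Any smaller carry-over would still be a real change in the distribution you set out to measure. Your absolute light and dark counts will show which phase moved, although they cannot tell you whether a stationary mouse was asleep.

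The drug-minus-vehicle difference should therefore be an unbiased estimate of the true average effect in each strain over these ten days, differing from it only by sampling error. I would expect a negative value, since blocking orexin receptors during the rest phase should reduce the share of running done then. It may well be larger in SAMP8 if those mice have more daytime running to lose. You can report it as planned, in percentage points relative to vehicle.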